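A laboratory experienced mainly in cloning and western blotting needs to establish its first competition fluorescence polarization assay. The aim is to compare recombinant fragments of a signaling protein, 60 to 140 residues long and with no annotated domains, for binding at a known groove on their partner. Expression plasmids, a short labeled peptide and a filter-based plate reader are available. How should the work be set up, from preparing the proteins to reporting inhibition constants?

Establish direct peptide binding first, then titrate each fragment against a fixed mixture of partner and peptide. Treat the fragments as probably disordered, making proteolysis and concentration errors your main risks.

1. Confirm that the reader has polarizers and filters matching the dye, typically 485 nm excitation and 520 to 535 nm emission for fluorescein.
2. Express fragments with a cleavable His-SUMO or His-MBP tag. Lyse cold, purify natively by nickel with protease inhibitors, cleave, and polish by ion exchange. Avoid urea, guanidine and heat, because even without a domain, a fragment may need local structure for two motifs to bind together, and dialysis may not restore it. It could then bind well overall yet compete poorly at your groove. If degradation or insolubility forces you to use 6 M guanidine, dialyze before cleavage and check its Ki against a small native batch. Keep the partner native and finish it by gel filtration.
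3. Check intact masses and dialyze everything into one buffer, such as 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Add 0.01% Tween 20 for assays.
4. Quantify carefully, because concentration errors carry into Ki. Bradford is unreliable here, and A280 needs aromatic residues, so add a tryptophan during cloning or use amino acid analysis.
5. Titrate each partner batch against 5 to 10 nM peptide, using 20 µL in black, nonbinding 384-well plates. Calibrate the G factor, include buffer blanks, and aim for a shift of at least 60 to 100 mP. Fit anisotropy to a quadratic binding equation for Kd.
6. Choose a partner concentration that binds 50 to 70% of the peptide. Add 12 to 16 threefold dilutions of fragment in triplicate, starting near 100 µM. Read at 30 minutes and two hours to check equilibration.
7. Include free peptide, uncompeted complex, unlabeled peptide as a positive control, and fragment plus labeled peptide without partner. Watch total intensity for quenching or scatter.
8. Fit an exact competitive binding model, since Cheng-Prusoff fails when the partner is appreciably depleted. Report Ki with uncertainty from three independent experiments, ideally across two preparations, alongside probe Kd, concentrations, temperature and purification method.

Fragments binding much more tightly than the probe can give nearly identical curves. Report those as upper limits and resolve them with a tighter probe or ITC.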